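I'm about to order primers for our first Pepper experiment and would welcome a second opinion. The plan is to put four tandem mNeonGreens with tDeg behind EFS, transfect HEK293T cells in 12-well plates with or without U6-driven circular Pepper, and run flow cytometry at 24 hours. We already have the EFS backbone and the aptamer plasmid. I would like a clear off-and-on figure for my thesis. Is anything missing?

Design those primers for UbC, and make a miniCMV version too. With EFS, expect two green populations about twofold apart, apparently because production overwhelms disposal of unbound reporter. UbC should give a nearly dark off state and around tenfold activation, while miniCMV tends to give less because expression becomes limiting. These estimates have little replication behind them, so run both constructs with and without equal Pepper input. Divide the plus-Pepper mean by the minus-Pepper mean, and use whichever has the greater ratio while remaining dark when off and readable when on.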